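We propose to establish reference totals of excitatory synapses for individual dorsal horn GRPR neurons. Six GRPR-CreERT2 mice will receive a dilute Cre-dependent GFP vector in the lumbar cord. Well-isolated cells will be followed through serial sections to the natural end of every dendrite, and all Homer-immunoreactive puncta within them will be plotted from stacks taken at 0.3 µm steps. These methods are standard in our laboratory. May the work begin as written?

Review: Most readers would worry about dendrites lost at the cut surfaces, but serial reconstruction to every tip answers that. My attention goes to the step from "all stained puncta" to "all synapses". A census needs a marker that finds nearly every member, and success in other cell types doesn't establish this for a new one. However complete the tracing, unstained members are left out.

That is what Homer does on mouse GRPR neurons. At many of their excitatory synapses it is weak or barely detectable, and spines often look vacant. Neither inspecting adjacent synapses nor measuring Homer1 mRNA would warn you, as both appear normal. The cause and the size of the deficit are undetermined, but your reference totals would be too small, and others would inherit the error.

I support starting once the synaptic label is changed. Include AAV9-hSyn-flex-PSD95-tagRFP with the fill, beginning near 5 × 10⁹ genome copies per 300 nl and keeping labelling sparse enough to trace. Give tamoxifen four to five days later and fix at roughly 18 days. Reconstruct only cells that received both vectors, expecting a red punctum in most spines. As precautions against overexpression effects, verify that puncta face glutamatergic boutons and compare spine density with fill-only controls. Report the totals as PSD95-tagRFP puncta, since even this label isn't proven to reveal every synapse.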